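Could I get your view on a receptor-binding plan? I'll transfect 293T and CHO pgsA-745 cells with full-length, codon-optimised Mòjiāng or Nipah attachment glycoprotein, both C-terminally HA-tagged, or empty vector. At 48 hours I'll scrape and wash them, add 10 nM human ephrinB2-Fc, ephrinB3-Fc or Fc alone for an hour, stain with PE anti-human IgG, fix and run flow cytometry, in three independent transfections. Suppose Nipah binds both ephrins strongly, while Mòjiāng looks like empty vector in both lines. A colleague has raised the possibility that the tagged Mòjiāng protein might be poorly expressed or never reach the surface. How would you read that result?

The glycoprotein must be translated, folded, exported and retained through harvesting before ephrin can bind. Loss along that route would resemble empty vector, and Nipah validates only the reagents and procedure. However, codon optimisation favours expression, the native membrane anchor is intact, and scraping avoids proteolysis. These are type II proteins, so the C-terminal tag lies outside the cell, away from the targeting signals, and Nipah tolerates it. Because flow cytometry spans orders of magnitude, surface levels would have to be roughly tens of times lower in both lines to hide Nipah-like binding. That is possible but unlikely.

Bound ephrin must then survive washing before fixation. Dimeric Fc fusions at 10 nM should retain a high-affinity interaction, although a weak, rapidly dissociating one could be lost.

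The likeliest reading is that Mòjiāng glycoprotein does not appreciably bind human ephrinB2 or ephrinB3, consistent with its divergence from Nipah at the ephrin-binding surface. The colleague's point can be settled by staining a parallel aliquot of intact, unpermeabilised cells with anti-HA, which should show surface protein for both constructs. That stain belongs alongside the reported negative, whereas a lysate blot would also count trapped protein. Very weak binding would remain unexcluded.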